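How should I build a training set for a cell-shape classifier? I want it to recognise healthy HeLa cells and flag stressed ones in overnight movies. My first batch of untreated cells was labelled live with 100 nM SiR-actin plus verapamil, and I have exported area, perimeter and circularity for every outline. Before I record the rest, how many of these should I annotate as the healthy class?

**Best answer:** Record that class again first, because your stain may teach the classifier that damage is healthy. In HeLa cells, 100 nM SiR-actin can produce blebs and aggregates within six hours, and with verapamil blebs can appear within one. Use the weaker-binding SiR-XActin, which labels evenly and disturbs actin less. Add 0.5–1 µM about two hours before filming, omit verapamil, and leave the probe in. The evidence comes from its developers, so compare shapes with solvent-only cells in transmitted light over a full night before annotating anything.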